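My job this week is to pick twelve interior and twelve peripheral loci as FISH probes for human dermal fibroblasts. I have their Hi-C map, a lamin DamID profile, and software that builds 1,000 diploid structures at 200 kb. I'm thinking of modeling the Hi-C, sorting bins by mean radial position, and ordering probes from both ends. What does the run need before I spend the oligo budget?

The ranking is everything here. My instinct would be to throw out contacts below 1%, but the scarce ones between chromosomes add up to restraints the model needs. On simulated fibroblast Hi-C at this scale, 0.008 is already too high a probability cutoff to recover the reference radial positions, and 0.002 works.

So I'll control the interchromosomal cutoff independently and step it down to about 0.002, converging at every level. I mustn't stop just because the violations look low halfway through. That would only tell me the model fits what I've given it.

My map is experimental, though, and its weakest entries suffer most from random ligation and low counts, so I can't assume 0.002 wins. I'll make a twin run at 0.008 and see whose radial positions track DamID better, with DamID fitted in neither.

After that, DamID should go in, since it greatly improves lamina contact prediction in these flat nuclei. I'll rebuild with it at the better cutoff and order probes from the two ends of that ranking.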